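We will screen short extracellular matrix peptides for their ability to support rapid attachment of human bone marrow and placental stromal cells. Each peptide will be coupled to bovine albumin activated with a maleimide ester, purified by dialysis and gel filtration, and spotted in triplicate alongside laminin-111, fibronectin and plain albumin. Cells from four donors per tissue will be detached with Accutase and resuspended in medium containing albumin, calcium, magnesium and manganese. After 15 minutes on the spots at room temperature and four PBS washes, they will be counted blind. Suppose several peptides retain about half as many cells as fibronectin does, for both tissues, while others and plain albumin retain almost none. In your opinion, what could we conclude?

Short attachment assays of this kind grew up around cell lines on intact matrix proteins. They assume that the cells keep their receptors after harvesting, that the ligand is accessible, and that the background is not sticky. Your material should meet those conditions reasonably well. Accutase generally spares integrins, albumin presents peptides on the surface, and although stromal cells stick readily to plastic, your empty albumin spots show that background binding is low.

One difference from native proteins is the maleimide. Leftover groups could react with cell surface thiols, and plain albumin would not control for that. To explain your result, however, they would have to survive coupling, dialysis, gel filtration and spotting, then anchor cells within 15 minutes, on only some conjugates. Maleimides are consumed by thiols and hydrolyse in water, and your negative peptides sit on the same activated carrier. That makes chemical tethering unlikely.

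Manganese matters more to the wording of your claim. It pushes integrins into a high-affinity state, so attachment could be weaker with calcium and magnesium alone. It does not explain away the differences between peptides, since all spots see the same medium.

You could conclude that these peptides, as albumin conjugates, support rapid, peptide-dependent attachment of stromal cells from both tissues in the presence of manganese. Half the fibronectin count is substantial, although it does not mean half the affinity, and the negatives may simply be poorly coupled or presented. I would take the hits forward to scrambled sequences, manganese-free medium and integrin blockade to establish sequence specificity and the receptor.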